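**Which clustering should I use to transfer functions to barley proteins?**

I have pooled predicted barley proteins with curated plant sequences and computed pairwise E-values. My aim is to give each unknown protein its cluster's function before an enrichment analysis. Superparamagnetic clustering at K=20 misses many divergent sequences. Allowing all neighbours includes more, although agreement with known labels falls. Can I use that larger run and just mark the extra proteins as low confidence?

**Best answer:** Increase K in stages, freeze assignments as you go, and transfer functions from those clusters. Your flag could miss most of the added errors. A full rerun also gives established families more edges, probably blurring their boundaries, so the proteins you intend to trust can deteriorate while the flagged ones are mostly correct.

1. Remove pairs with E above 0.1 and convert the rest using d = −1/log10(E).
2. Build the mutual-neighbour graph at K=2. With 20 spin states, scan from near zero temperature until all clusters melt. Use steps of 0.01 and 200 iterations per step, continuing from the preceding configuration. Join neighbours with spin correlation above 0.5, and check that finer steps make little difference.
3. Collect leaves at any temperature. These are clusters that melt without dividing into two or more groups of at least three.
4. Lock their assignments, and represent each leaf by the member with the smallest total distance to the others.
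5. Cluster the representatives and all unassigned proteins at K=6. Repeat the procedure at 20, 64 and all neighbours, scoring representatives by their earliest placement.
6. For clusters with at least four annotated members, transfer the annotation shared by at least half of those members.
7. Count true positive, false positive and false negative labels. At every stage, compare coverage and error, (FP+FN)/(TP+FN), with fixed-K runs. Report sensitivity with and without unclustered proteins as misses. Stop when additions are too inaccurate for your enrichment analysis.

Expect a modest coverage gain, under about a tenth. Accuracy may not beat a small fixed K on whole genomes, and early mistakes stay frozen.

Evidence on where the errors fall is narrow, so check your existing runs too: error change = change among shared proteins + errors among gained − former errors among lost.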